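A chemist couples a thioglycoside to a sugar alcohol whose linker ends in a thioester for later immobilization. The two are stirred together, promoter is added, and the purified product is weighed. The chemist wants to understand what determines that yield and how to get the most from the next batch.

The yield reflects where the promoter reacts. In a mixture it meets both the donor's sulfur and the thioester, and probably attacks both, sometimes leaving almost no product. It follows that the promoter should be spent before the thioester arrives. Treat the donor alone at −78 °C with AgOTf (3 equivalents), then p-toluenesulfenyl chloride (1.0 equivalent, no excess). Once TLC shows no donor, add acceptor (0.9 equivalent) and warm to −20 °C. Yields can recover to around 70%. Evidence is narrow, so confirm product and intact thioester on a small scale.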